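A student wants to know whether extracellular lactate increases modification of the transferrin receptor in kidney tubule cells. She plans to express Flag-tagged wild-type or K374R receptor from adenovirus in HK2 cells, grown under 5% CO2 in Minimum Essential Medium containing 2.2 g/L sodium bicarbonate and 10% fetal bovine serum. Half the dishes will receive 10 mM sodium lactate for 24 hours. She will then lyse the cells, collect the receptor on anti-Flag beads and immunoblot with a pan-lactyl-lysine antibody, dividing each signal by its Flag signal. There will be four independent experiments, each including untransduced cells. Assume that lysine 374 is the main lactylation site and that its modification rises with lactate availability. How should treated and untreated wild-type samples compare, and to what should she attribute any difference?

Lactate enters tubule cells through monocarboxylate transporters, and 10 mM is a large increase over the roughly 1 to 2 mM supplied by serum and early cell metabolism. On the stated assumption, this will increase modification of lysine 374. Dividing by the Flag signal corrects for differences in receptor expression and recovery.

Could the addition instead act by acidifying the medium? That would require an acid load, but sodium lactate is the salt of an acid with a pKa near 3.9, so it releases essentially no protons at pH 7.4. The medium also contains about 26 mM bicarbonate, which buffers it under 5% CO2. Treated and untreated dishes will therefore have practically the same pH.

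The K374R receptor should give a weak signal that changes little with treatment, and untransduced cells should give no receptor band. Treated wild-type samples should show a higher lactyl-lysine to Flag ratio than untreated ones, and she should attribute this to greater lactate availability increasing lactylation, mainly at lysine 374.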